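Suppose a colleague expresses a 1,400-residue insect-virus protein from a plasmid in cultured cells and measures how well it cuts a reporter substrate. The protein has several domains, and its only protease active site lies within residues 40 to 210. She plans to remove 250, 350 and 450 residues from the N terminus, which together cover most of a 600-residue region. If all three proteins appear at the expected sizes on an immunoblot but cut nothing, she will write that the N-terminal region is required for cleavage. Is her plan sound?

Her plan is sound, and she can go ahead with the three constructs.

A series like this often deserves a second look. Each truncation makes a new protein, and nested cuts can share a defect that has nothing to do with needing the missing sequence. In one herpesvirus protein assayed in cultured cells, a longer deletion retains partial function where shorter ones abolish it, for reasons that are unknown. When a region's role is uncertain, one should therefore delete all of it and test the remainder before calling it essential.

Here, however, even the shortest cut removes the only active site for the activity being measured. Deleting all 600 residues cannot restore cleavage, because the remainder has nothing to cut with. The ordinary procedure is enough.

1. Sequence each construct to confirm its boundary, start codon and reading frame.
2. Transfect the three truncations beside the full-length protein and an empty vector, using the same amount of reporter throughout. The empty vector shows how much cutting the cells do by themselves.
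3. Run an immunoblot with an antibody or tag that all the constructs retain, to confirm that each protein is present at its expected size.
4. Subtract the empty-vector signal from each reading, and express the result as a percentage of the similarly corrected full-length signal.
5. Repeat with independent transfections to check that the readings hold.

She should keep the wording tied to what she measures. The constructs say nothing about whether residues 251 to 600 contribute separately, since every construct already lacks the active site, and they do not address the protein's other activities.

If the full-length protein cuts and the truncations stay at background, she should conclude that the N-terminal region is required for cleavage because it contains the protease active site.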